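Maleimide labelling is meant to put one dye on one protein cysteine. If that cysteine is tied up in a disulfide, prolonged incubation puts dye on amines instead, and the wrongly labelled protein still glows and binds. Pushing a reaction for more signal can yield a convincing side product.

**Study problem**

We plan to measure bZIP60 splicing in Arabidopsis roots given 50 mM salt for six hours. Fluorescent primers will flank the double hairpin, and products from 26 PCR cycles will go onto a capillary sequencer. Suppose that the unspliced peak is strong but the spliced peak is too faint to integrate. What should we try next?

More cycles or template would mean driving a reaction harder while its intended substrate is scarce, which lets minor routes become visible.

| Labelling | RT-PCR |
|---|---|
| Little free cysteine | Little spliced template |
| Many amines | Abundant unspliced template |
| Misplaced dye | False spliced-size product |
| Cysteine-free control | Genomic DNA |

The chemistry differs, but the danger is a signal wrongly credited to salt. Unspliced bZIP60 itself gives a small, repeatable spliced-size peak in PCR, probably because of its folding.

Increase sensitivity only with genomic DNA replicates alongside, matched for unspliced input and cycling, and subtract their signal. Then dilute the templates to check that both peaks respond proportionally. If the unspliced one saturates, process roughly 1 to 1,000 copies of spliced RNA as standards, and report background-corrected copies per microgram.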